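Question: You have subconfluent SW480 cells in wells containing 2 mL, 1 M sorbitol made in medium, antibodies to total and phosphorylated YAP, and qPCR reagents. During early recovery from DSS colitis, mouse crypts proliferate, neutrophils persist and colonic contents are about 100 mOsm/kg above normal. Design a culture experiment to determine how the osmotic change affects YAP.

Model answer: The design substitutes an artificial stimulus for a natural one of known magnitude. Amplifying such a stimulus is safe only if more input always gives more of the same output. Networks containing opposed branches offer no such guarantee, because each branch may dominate over a different range.

Sorbitol contributes about 1 mOsm/kg per mM, making the colonic change equivalent to 0.1 M. Conventional treatments of at least 0.2 M enhance inhibitory YAP phosphorylation and would suggest suppression during recovery. The tissue-matched dose can do the opposite, activating YAP through OXSR1.

I would therefore add 222 µL of stock per well, give controls an equal volume of medium, and lyse at 20 minutes. I predict less phospho-S127 and phospho-S381 per unit of total YAP, and more CTGF and CYR61 RNA in wells harvested for qPCR.

Since published outcomes conflict, I would verify the reversal in SW480 using 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time. A faint decrease at 0.1 M would call for further replicates, as doubling the dose might invert it.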